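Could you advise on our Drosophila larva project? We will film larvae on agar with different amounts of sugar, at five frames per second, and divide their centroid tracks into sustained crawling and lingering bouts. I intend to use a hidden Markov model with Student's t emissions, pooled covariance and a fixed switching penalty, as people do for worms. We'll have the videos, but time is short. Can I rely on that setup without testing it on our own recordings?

No. The procedure works for C. elegans at one frame per second, where bench experience is that Gaussian emissions give states lasting only seconds. Neither that failure nor the remedy is established for your species or frame rate, so run a comparison first.

1. Take a few tracks from each sugar level and fit them twice, with Gaussian emissions and with t emissions having three degrees of freedom.
2. Give both fits identical features, a pooled covariance and a switching probability fixed near Δt/τ. Start with Δt = 0.2 s and τ = 86,400 s, treating τ as a penalty and not a bout length.
3. Watch the video wherever either fit switches state.

If the switches match real brief behaviors, such as stops, adjust τ to the timescale you care about or add states. Otherwise, if both fits fragment, check the tracking, then try binning frames or raising τ. If neither fragments, Gaussians suffice. If only the Gaussian fit fragments, use t for the full sugar series.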